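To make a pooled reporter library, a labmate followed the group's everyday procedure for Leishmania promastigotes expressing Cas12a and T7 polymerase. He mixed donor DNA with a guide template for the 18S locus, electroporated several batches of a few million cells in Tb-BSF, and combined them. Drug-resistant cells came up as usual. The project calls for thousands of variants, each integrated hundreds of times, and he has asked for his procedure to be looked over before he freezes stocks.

This procedure suits single constructs and small libraries, but it probably produced tens of thousands of transfectants at most, where he needs millions. Healthy growth will not reveal the shortage.

Cutting the locus provides a gain of about 25-fold, which he already has. He is missing a separate gain of about 20-fold from the Lonza Basic Parasite Nucleofector kit, which raises the L. mexicana rate to roughly one cell in 70–100 without changing instrument or program. His cuvettes also hold a tenth or less of the cells they could. Lengthening the homology arms is unlikely to help once the site is cut.

He should start again as follows.

1. Multiply the variant count by the desired coverage, and divide by one million, the yield of 10⁸ cells at 1%. This is the cuvette number, and he should order twice as many.
2. Prepare one heat-sterilized DNA mixture per cuvette, with 10 µg of linearized donor and 10 µg of validated crRNA template in 20 µL of water.
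3. Collect 10⁸ cells per cuvette, rinse them once with Tb-BSF, and resuspend them in 100 µL of kit reagent.
4. Electroporate the combined 120 µL once in a kit cuvette, using X-001 on a Nucleofector 2b.
5. Let each batch recover in 20–50 mL for six hours, then apply donor selection alongside the drug that maintains Cas12a.
6. Passage at 10⁷/mL, always transferring more viable transfectants than variants × coverage.

The kit estimate has a narrow evidence base, and species differ. He should therefore run limiting dilutions on a single pilot cuvette and on the real pool before either grows appreciably. Efficiency equals −ln(fraction of wells without growth) ÷ cells seeded per well, and that value should set the final cuvette count. Sequencing the pool against the plasmid library will show whether it is worth freezing.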